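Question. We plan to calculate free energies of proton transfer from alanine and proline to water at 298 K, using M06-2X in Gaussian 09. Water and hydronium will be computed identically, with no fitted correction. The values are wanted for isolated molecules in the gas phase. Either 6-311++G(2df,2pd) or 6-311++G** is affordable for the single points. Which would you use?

Model answer. Unadjusted energy differences between neutral and charged species retain any error that affects them unequally. In a continuum solvent, one probable source is electron density extending outside the solute's cavity. For aqueous amino acid pKa values with UAKS cavities, IEF-PCM tends to overshoot, and a larger basis usually makes matters worse. There, charge-compensated D-PCM (`ICOMP=4`, `G03Defaults`) with a moderate basis is preferable.

That argument requires a cavity, and these molecules are in the gas phase. There is no dielectric boundary for density to cross, and no set of empirical radii tied to a small basis.

The ordinary preference for a more complete basis therefore applies. I would use 6-311++G(2df,2pd) for each acid, its anion, water and hydronium, add gas-phase thermal corrections, and subtract reactants from products.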